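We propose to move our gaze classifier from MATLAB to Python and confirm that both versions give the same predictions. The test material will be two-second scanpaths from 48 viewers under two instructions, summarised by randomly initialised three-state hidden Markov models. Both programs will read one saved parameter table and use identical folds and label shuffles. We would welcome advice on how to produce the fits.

Reviewer's comment: I paused over the random start, because everything downstream is conditional on it. Resampling cannot measure uncertainty from a step that it never repeats. With short scanpaths, one seed can make classification significant and another can leave it at chance, so a claim that instructions affect gaze would need the whole analysis reported across seeds.

Your question, however, is whether two programs agree, and both receive the same table. A lucky seed will raise their accuracies together, and an unlucky one will lower them together. Neither can make equivalent programs disagree.

Fit the models once in the ordinary way, save the parameters, and compare predictions, accuracies and permutation p-values between versions. One seed is enough for this job.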